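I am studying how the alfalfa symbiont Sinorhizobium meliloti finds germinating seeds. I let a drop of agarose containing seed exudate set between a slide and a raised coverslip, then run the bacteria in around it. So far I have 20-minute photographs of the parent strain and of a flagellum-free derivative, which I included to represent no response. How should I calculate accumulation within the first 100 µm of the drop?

Non-swimming cells loaded around a set gel can leave an almost empty band beside it, reaching bulk density only farther out. The likely reason is an undisplaced liquid layer that only swimmers cross quickly. Your derivative could therefore make even indifferent swimmers look attracted.

Photograph the parent around buffer-only drops at 20 minutes instead. Count in 10 µm bands from the gel edge, normalize each profile to its far plateau, and divide exudate by buffer. The band is known from limited E. coli evidence, so look for it by loading your derivative around plain agarose.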